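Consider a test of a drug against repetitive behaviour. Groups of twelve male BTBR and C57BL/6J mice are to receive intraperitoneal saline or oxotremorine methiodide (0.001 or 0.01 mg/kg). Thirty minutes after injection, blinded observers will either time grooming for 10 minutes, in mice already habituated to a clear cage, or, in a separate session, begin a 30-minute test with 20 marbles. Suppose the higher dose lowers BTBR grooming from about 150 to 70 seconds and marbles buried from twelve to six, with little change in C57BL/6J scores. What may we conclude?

Both scores count something a mouse does, so the missing 80 seconds of grooming could have gone into ordinary exploration or into sitting still. Likewise, six marbles could remain uncovered because the mouse digs less compulsively or simply moves less. General slowing would have to be substantial to halve both scores, since grooming initially occupies only a quarter of the session. Yet 0.01 mg/kg is a low dose, and C57BL/6J mice keep performing much as before. Their grooming may be too low to fall much, but preserved burying, provided they bury a fair number, argues against marked sedation. A motor explanation therefore needs a strong sensitivity peculiar to BTBR mice, which is possible but is the less likely reading.

The drug's route matters to the mechanism. From the peritoneum it passes largely through the liver into the circulation, and because the methiodide is permanently charged, most is left outside the brain. It can reach muscarinic receptors in the heart, gut and glands, where it could influence behaviour indirectly. Malaise severe enough to halve activity would probably show as hunching, salivation or diarrhoea, which observers can record. Subtler peripheral action would leave the behavioural finding intact, but prevents assigning it to brain receptors.

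At the final scoring step, grooming could have been exchanged for digging, or digging for grooming. A fall in both, in separate sessions, makes a simple exchange unlikely.

The supported conclusion is that 0.01 mg/kg acutely reduces two repetitive behaviours by about half in male BTBR mice, with little effect in C57BL/6J mice. A real reduction in repetitive behaviour is the likeliest reading, although calling it independent of movement requires an open-field measurement in BTBR mice 30 to 60 minutes after the same dose. The result does not establish that a central cholinergic deficit has been corrected.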